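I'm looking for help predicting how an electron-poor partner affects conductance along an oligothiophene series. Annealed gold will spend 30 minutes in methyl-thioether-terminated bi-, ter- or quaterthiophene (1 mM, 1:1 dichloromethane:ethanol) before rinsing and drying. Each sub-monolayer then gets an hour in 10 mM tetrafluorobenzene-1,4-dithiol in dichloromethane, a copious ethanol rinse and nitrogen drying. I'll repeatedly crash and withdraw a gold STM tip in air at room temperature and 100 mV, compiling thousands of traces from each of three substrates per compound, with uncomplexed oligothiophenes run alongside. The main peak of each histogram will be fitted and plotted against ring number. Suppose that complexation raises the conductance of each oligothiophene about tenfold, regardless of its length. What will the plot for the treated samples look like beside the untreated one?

I'll start with what makes a histogram peak: whichever molecule most often bridges the gold contacts. The measurement cannot tell whether that molecule is an oligothiophene. Untreated samples should show conductance falling roughly exponentially with ring number, and if the treated junctions contained the complexes, I'd get a parallel line one decade higher on a logarithmic plot.

But the partner has two para thiols, so it can bridge gold by itself. Its gold–thiolate bonds are also much stronger than the dative bonds holding methyl thioethers. Here it gets an hour at 10 mM on a surface that already has bare gold, in a solvent that dissolves the oligothiophenes and contains none to replace those lost. Even one millilitre holds roughly ten thousand times the amount needed to cover a square centimetre. I'd expect it to fill the gaps and displace much of the oligothiophene. The ethanol rinse would then remove loosely held material while leaving the chemisorbed dithiol.

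Could surviving complexes still supply the main peak? They would have to form junctions more often than a far more abundant, more strongly anchored competitor, which seems unlikely. With no complex present at all, I'd still get a peak from the dithiol. Because that molecule is short, its conductance could well exceed that of the longer oligothiophenes and look like enhancement.

I therefore expect the treated plot to be roughly flat, at the conductance of tetrafluorobenzenedithiol, beside a falling untreated line. It could misleadingly suggest that complexation abolishes the length dependence, while the real tenfold increase appears at most as a minor peak. I'd run bare gold through the dithiol treatment and compare peak positions and plateau lengths, since identical short plateaus across the series would identify the dithiol. To measure the complexes, I'd switch to an acceptor without gold-binding groups.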